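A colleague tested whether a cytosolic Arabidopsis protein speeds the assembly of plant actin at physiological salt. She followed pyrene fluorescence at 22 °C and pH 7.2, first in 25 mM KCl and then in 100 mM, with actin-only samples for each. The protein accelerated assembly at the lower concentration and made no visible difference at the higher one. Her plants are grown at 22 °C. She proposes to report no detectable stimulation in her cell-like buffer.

Her reading is sound. A loss of activity on adding salt can mislead when the rest of the buffer remains far from the protein's native environment. That happens with mammalian talin and vinculin assayed at room temperature and pH 7.8. Salt weakens their electrostatic binding, and the assay lacks the warmth and lower pH that would favor assembly in the body. Such proteins need temperature, pH and salt matched together.

This protein comes from a plant living at the assay temperature, and pH 7.2 is close to that of plant cytosol. Salt was the only one of the three left to match. Heating the reaction to 37 °C would take it away from native conditions. Her 25 mM samples also show that the preparation works.

She should finish the analysis as planned, dividing each maximum slope by that of actin alone in the same buffer. She can then report stimulation at low salt and none detectable at 100 mM KCl, stating the temperature, pH and protein concentrations tested.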